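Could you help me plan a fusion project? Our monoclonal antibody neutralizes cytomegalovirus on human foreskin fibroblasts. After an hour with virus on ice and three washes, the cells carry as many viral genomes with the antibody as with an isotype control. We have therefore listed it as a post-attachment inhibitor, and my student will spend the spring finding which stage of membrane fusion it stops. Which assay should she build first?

Most people would start with lipid mixing, but your premise needs testing first. Binding on ice may mainly reflect heparan sulfate tethering, so an inhibitor that looks inert there can still halve particle retention at 37°C.

Add virus pretreated with each antibody directly at 37°C for 20 minutes, replace it with medium containing the same antibody, and fix 100 minutes later. Count all particles per cell, surface and internal. Using separate capsid and envelope labels, also score the fraction of capsids lacking envelope. Fewer particles suggest impaired stable attachment. Pursue fusion if the penetrated fraction falls.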